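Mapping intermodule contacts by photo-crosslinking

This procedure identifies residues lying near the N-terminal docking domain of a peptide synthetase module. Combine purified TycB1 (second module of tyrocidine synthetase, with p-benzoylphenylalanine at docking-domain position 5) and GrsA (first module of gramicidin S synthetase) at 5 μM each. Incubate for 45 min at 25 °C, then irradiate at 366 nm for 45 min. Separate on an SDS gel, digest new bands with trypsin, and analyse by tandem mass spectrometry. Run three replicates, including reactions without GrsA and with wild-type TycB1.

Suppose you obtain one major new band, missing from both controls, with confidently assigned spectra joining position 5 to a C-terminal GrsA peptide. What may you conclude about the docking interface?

You may conclude that position 5 of the TycB1 docking domain lies close to the identified C-terminal segment of GrsA when the two proteins associate. This places that segment at or immediately beside the docking interface and supports a direct contact between the donor module's C terminus and the acceptor module's N terminus.

The inference rests on the short reach of the probe. Excited benzophenone reacts with C–H bonds within a few ångströms of its carbonyl group, or roughly a nanometre from the backbone of the labelled residue. If it finds no partner, it relaxes and can be excited again, so it favours persistent contacts. The controls show that the band requires both GrsA and the probe, and the spectra identify the joined peptides. One major product at 5 μM fits a preferred binding arrangement much better than random collisions.

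The modules come from different synthetases, so it is reasonable to ask whether they dock as natural partners would. An abnormal interface would be a real possibility if their docking domains were incompatible. However, GrsA is a close homologue of TycA, the natural partner of TycB1, and does the same job of activating and epimerising phenylalanine. GrsA and TycB1 form a productive pair, transferring D-phenylalanine to proline to give the dipeptide that cyclises to D-Phe-Pro diketopiperazine. The crosslink also falls in the C-terminal region, where the donor's communication domain lies. The mixed origin therefore gives no reason to discount the contact.

Report the site at the resolution the spectra support. Name a single GrsA residue if fragment ions bracket the attachment point, and otherwise give the shortest stretch they define. Enter the crosslink as a distance restraint between that site and TycB1 position 5 when modelling the docked complex. Repeating the procedure with the probe at neighbouring positions will extend the map and establish the orientation of the two segments.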